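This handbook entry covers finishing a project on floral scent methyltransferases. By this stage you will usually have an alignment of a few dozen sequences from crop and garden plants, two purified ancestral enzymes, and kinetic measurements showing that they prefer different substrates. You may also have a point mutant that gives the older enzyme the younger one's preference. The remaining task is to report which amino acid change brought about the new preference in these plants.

1. Expand the alignment first, because everything else depends on it. Collect all usable homologs, including transcriptomes of wild relatives. Sample within every lineage, favor early-branching members, and include close outgroups. If your few cultivated plants gained a residue separately, reconstruction can merge those gains into one change and place it too early. The point mutant will work regardless.

2. Recompute the tree and both ancestors, and make a fresh list of differences. Do this even if substrate preferences seem robust, since quite different sequences can show the same shift. Alternatives drawn from the old alignment share its bias.

3. Trace each candidate across the tree. Record its posterior probabilities at both nodes and its number of independent origins. A residue missing from early branches but present in separate nested clades may have arrived after the shift.

4. Reconstruct from subsets of increasing size. The evidence for this error comes from one enzyme family and supplies no safe sequence count, so see for yourself whether placement stops moving.

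5. Inspect the codons. When a replacement requires two or three nucleotide changes, search for plants with intermediate residues, which may reveal a later route. The distance alone is only a warning.

6. Assay the new candidates in the new older ancestor. If there are too many, begin with those within about 10 Å of the substrate and retained in most descendants. Keep modest effects in view, because the historical change need not be the strongest one. Test combinations for interactions, and confirm the best candidate in a second reconstruction.

7. Report a likely historical cause only if both placement and effect survive. Your original candidate may do so, particularly if dense sampling supports one origin. Until then, state that it is sufficient to switch preference in the reconstructed enzyme and that its timing depends on the plants sampled.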